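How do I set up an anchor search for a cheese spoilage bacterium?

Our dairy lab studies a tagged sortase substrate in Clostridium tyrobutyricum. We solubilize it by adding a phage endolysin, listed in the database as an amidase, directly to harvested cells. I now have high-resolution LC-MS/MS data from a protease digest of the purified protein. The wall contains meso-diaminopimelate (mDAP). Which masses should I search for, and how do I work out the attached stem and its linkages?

A tetrapeptide stem that has lost its first alanine has exactly the same formula as an untrimmed tripeptide. A search built on the word "amidase" can therefore return a flawless match with the residues in the wrong order. Database labels may reflect only homology, and harvested cells carry active hydrolases. With intact C. difficile and the presumed amidase CD27L, anchors can begin at D-Glu. That knowledge has a narrow base, so test both possibilities in your species.

Start by listing candidates with and without L-Ala at position 1. Positions 2 to 4 are normally D-Glu, mDAP and D-Ala, sometimes with Gly last. Allow trimming on either or both halves of dimers, and keep sugar-bearing forms where plausible.

Next, terminate the protein's peptide at the sorting-motif threonine. Each Ala adds 71.0371 Da, Glu 129.0426, mDAP 172.0848 and Gly 57.0215. Trimmed stems add 301.127 Da for positions 2–3, 372.164 with Ala fourth, or 358.149 with Gly fourth. The first two cross-linked add 673.292. Each retained L-Ala contributes another 71.037.

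The decisive step is reading the fragments. A stem beginning with Glu can lose 129.043 Da while keeping Ala, leaving y ions shifted by 243.122 Da. C-terminal Ala leaves as 89.048 Da. An untrimmed tripeptide should give losses of 71.037 and 200.080 Da. Insist on several consistent ions that your protein's residues cannot account for.

Then check the connections. Threonine-containing y ions carrying just 172.085 Da extra identify mDAP as the attachment point. In the 673.292 dimer, C-terminal loss of the only alanine supports a 3→3 cross-link.

Finally, examine related species, which may coelute. Alanine-free stems strengthen the case for trimming. A species about 18 Da heavier that readily drops the excess may be a water adduct.

Report stereochemistry as inferred and any unfragmented order as provisional. To learn whether the endolysin itself removes L-Ala, repeat the digestion on purified, enzyme-free walls.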